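A virologist would naturally assume that an inhibitor present throughout infection does at least as much as one added partway. Yet a drug that neutralises acidic cell compartments can leave final virus yield normal when given continuously, and cut it sharply when introduced during rapid replication. The cells possibly compensate. More generally, exposure history can change what a treatment does.

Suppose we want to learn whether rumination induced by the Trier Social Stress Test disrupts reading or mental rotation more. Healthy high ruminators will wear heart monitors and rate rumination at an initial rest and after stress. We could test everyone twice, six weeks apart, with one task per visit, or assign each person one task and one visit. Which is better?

The first design treats an experienced subject as a fresh one, although responses often weaken with exposure. Returning volunteers correspond to the long-treated cells, and a task could appear resistant to rumination simply because little was induced.

The size of the loss has to be known separately. At a second test, reliable increases over initial rest can fall from roughly 40% to 2%, while heart rate, stress and negative affect still climb. Choose one visit per person, with random assignment. Keep the resting rating and add another immediately before the stressor, since scores can sink in between. If repetition is unavoidable, about a third may finish reliably below rest, so examine both baselines at each visit before declaring the response absent or reversed.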